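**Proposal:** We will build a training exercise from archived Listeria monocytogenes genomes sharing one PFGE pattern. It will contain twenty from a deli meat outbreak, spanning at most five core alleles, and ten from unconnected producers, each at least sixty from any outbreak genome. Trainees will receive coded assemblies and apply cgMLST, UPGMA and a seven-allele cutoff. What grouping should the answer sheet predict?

**Review:** Sorting relatives by distance alone invites a question, because distance reflects individual change as well as ancestry. When a group's internal spread reaches as far as its nearest outsider, that outsider can join ahead of a real member. This is how cutoffs and UPGMA can draw an unrelated, PFGE-matched Listeria isolate into an outbreak, and why close cases need a neighbor-joining clade with whole-genome confirmation.

That error requires the two ranges of distance to approach each other. Yours end at five and begin at sixty, so every outbreak genome will join its fellows long before any outsider does. Predict one cluster of twenty, with the other ten excluded, and run the exercise as written.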